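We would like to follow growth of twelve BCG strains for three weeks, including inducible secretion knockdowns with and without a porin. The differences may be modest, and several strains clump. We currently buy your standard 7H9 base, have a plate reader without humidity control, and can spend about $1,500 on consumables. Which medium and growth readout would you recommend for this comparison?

We recommend keeping your 7H9 base, growing cultures in bottles, and using the plate reader only to measure samples. Over three weeks, evaporation from microplates could swamp modest differences.

1. Supplement with 10% ADC, 0.2% glycerol and 0.05% tyloxapol, which limits clumping without being consumed like Tween 80. Pilot it first, since porin strains can be more sensitive to detergents and antibiotics.
2. Start three independent 10 mL cultures per condition at OD600 0.05 in 30 to 60 mL bottles, at 37°C and 100 rpm. Twelve strains with and without inducer need 72 bottles.
3. Deplete knockdowns for four to five days beforehand. If using anhydrotetracycline, protect it from light and replenish it consistently.
4. Read 200 µL samples in sealed plates daily during exponential growth, then every two to three days, diluting dense samples. Compare growth rates against matched empty-vector controls.
5. Confirm key differences at two time points by CFU on 7H10 with OADC. Clumps also lower CFU, so use total pellet protein for stubborn strains, or ATP if you can read luminescence.

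As rough allowances, budget $450 for enrichment and additives, $350 for bottles, $300 for plates and agar, and $400 for confirmation and repeats.

If differences are marginal, repeat the key strains in defined glycerol medium such as Sauton's, since rich medium can mask uptake defects. If your knockdowns target ESX-5, include that medium in the pilot, with iron but no added copper or zinc. In albumin-free 7H9, either metal can inhibit a porin-expressing M. tuberculosis ESX-5 knockdown, even uninduced, while sparing wild type with the porin. Add each back separately (1 mg/L of the sulfate) to check whether your BCG is affected.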